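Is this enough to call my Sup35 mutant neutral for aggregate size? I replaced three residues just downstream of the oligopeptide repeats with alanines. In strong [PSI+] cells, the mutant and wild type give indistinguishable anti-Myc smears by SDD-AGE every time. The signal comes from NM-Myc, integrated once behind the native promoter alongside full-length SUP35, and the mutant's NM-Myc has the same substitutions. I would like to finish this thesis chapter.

Not yet. For now you can write "no detectable difference in cells expressing NM-Myc" and leave the substitutions' own effect open. NM becomes part of the aggregates it reports on and can cancel a real size shift, despite all three of your precautions. It might recruit chaperones more readily and offset poor fragmentation, but that is unproven.

The deciding experiment is to run both alleles in strains lacking NM-Myc, with equal Sup35 levels, and probe for Sup35 itself. If you need Myc later, put it between M and C in a full-length copy of each allele. Keep those constructs only if, on a shared gel, they reproduce the direction and rough magnitude of the untagged result.

Should the untagged smears barely differ, deplete seeds in those strains with 3 mM guanidine hydrochloride for about 12 hours, short of curing, then wash and count seeds as they recover. With conversion unchanged, slower recovery, larger aggregates and extra soluble protein point to defective fragmentation.

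Masking is established for only one deletion, prion variant and background, so your mutant could still prove neutral.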